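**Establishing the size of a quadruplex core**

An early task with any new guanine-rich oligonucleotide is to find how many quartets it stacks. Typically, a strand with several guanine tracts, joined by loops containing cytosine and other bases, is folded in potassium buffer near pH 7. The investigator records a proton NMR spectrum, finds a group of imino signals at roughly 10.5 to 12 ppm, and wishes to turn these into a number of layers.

Each quartet has four imino protons, but they need not be visible. When a loop C•C pair stacks on an outer quartet, exchange between its protonated and neutral forms can erase all four signals near neutrality. Four layers then appear to be three. Chilling is an unreliable remedy, since the motion may persist below 0 °C.

Instead, fold the sample once and titrate it without reannealing, which would alter the conformer mixture. Record spectra at 25 °C near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. Check that the aromatic signals show constant conformer ratios, because the count transfers between pH values only if the fold survives.

Integrate where imino intensity is fullest, probably below pH 6. Alkaline points offer support only, as solvent exchange also removes signals. The quartet number is A/(4a), where A is one conformer's total Hoogsteen imino area and a is its mean resolved one-proton area. Confirm each layer through cyclic H1–H8 NOEs.

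Evidence for this effect is narrow and its mechanism is inferred, so let the titration show whether a given fold is affected.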